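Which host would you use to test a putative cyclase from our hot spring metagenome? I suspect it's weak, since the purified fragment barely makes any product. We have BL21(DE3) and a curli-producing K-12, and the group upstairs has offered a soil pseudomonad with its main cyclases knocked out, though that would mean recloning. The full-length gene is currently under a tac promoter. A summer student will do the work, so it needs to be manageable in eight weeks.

I'd use the curli-producing K-12. Your tac construct should work without recloning, and Congo red staining builds over days, which helps reveal weak activity.

1. Make an active-site mutant now, and obtain empty vector and a known active cyclase.
2. Spot all four strains on salt-free Congo red plates with 0, 10, 100 and 500 micromolar IPTG. Score after three to five days at 28°C.
3. By week four, compare active, mutant and empty vector by LC-MS/MS and check expression. Include cultures at 37 to 42°C, since a hot spring enzyme may be sluggish at curli temperatures. Use empty vector as the baseline, because a dead cyclase can lower c-di-GMP and exaggerate the apparent rise. Not all do, so check yours against that baseline.

The pseudomonad is your fallback if background c-di-GMP hides a small increase, while BL21(DE3) is best kept for purification. The full-length protein may well outperform your fragment, since truncated cyclases often dimerize poorly.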